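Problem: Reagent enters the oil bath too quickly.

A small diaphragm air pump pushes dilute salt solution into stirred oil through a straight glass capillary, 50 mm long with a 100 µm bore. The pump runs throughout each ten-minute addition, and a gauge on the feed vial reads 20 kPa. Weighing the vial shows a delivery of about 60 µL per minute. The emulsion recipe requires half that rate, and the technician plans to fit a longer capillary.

Fit the longer capillary. Steady-flow estimates become misleading when a pump is powered for only milliseconds, because the shot probably ends while pressure is still building. Those conditions favor full pressure and a very short pulse for small doses. This pump runs for minutes at a measured pressure, so start-up is negligible and Poiseuille's law is appropriate.

Use Q = πr⁴ΔP/(8ηL), where Q is flow rate, r is bore radius, ΔP is the pressure drop, η is viscosity and L is length. With the other quantities unchanged, doubling the length halves the flow. Install 100 mm of the same capillary, prime it, and check that the gauge still reads 20 kPa. Capillary pressure at the outlet is at most about 2 kPa, so the drive comfortably exceeds it.

Weigh the vial before and after a timed run, and divide the mass lost by density and time. Expect about 30 µL per minute. Small differences in bore have a large effect, so correct any remaining error by adjusting the pressure.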